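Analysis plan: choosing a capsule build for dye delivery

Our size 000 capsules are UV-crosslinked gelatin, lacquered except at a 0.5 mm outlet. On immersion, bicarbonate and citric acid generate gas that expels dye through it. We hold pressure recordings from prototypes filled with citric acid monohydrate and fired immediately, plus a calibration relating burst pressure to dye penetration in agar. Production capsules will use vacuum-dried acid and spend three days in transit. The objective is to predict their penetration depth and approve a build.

The production acid is dried, whereas the prototype acid kept its crystal water. Little water crosses lacquer, so that crystal water helps drive the reaction. A wetted gelatin outlet appears to weaken with time, and slower gas generation therefore opens it later, at lower pressure. Drying could cost about 60% of the pressure, so prototype recordings would overpredict penetration.

1. Convert the required depth into a minimum burst pressure using the calibration.
2. Make the primary candidate with undried monohydrate, using 1.2 parts bicarbonate to one part acid by mass, about 420 mg altogether.
3. Mix, fill and seal at 15–19% relative humidity, closing seams with UV-curing glue. Heat-seal into foil pouches in that same air. Keep them at room temperature without desiccant, since cold and desiccant both embrittle shells. Expect similar pressure after three days, with slower firing.
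4. Only if timing must also hold, make a second candidate under the same humidity control with acid vacuum-dried at 55 °C for three nights. Replace the lacquer beside the powder with more water-permeable polyurethane. Cover body and outlet with three dips of 7% enteric polymer in ethanol, choosing one that dissolves above pH 5.5. Polyurethane alone will not recover pressure.
5. Give that candidate 30 minutes in simulated gastric fluid before intestinal fluid. Shells can rupture after about an hour in acid.
6. Record pressure against time for at least five fresh and five stored capsules per build, noting assembly humidity, lag, slope and failure location. Clumps and wall holes suggest premature reaction. A long lag with intact walls suggests insufficient water.
7. Predict depth from the stored capsules' absolute pressures, and approve only a build that clears the minimum. A stable build can be consistently too weak.

The supporting evidence is limited to small-scale bench work, so any longer transit requires its own storage test.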